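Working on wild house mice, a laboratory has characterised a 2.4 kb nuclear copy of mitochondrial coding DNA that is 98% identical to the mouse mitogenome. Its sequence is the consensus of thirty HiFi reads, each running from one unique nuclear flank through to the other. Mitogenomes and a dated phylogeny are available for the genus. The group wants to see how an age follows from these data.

Use this consensus directly and estimate the age as (1 − f) × T. High identity is doubtful when reads from mitochondria could have contributed to assembly or polishing. Here every contributing molecule carries both nuclear flanks, so the interior is nuclear as well.

To derive the formula, reconstruct the mitogenome of an ancestor that predates the insertion and lived T years ago. Between that ancestor and the modern mouse, the mitochondrial lineage changed at n sites within the aligned region. Count these only in alignments longer than 150 bp.

A fragment that entered the nucleus t years ago took along the changes made during the first T − t years. At the remaining sites it generally retains the ancestral base, because nuclear substitution is comparatively slow. Under a steady mitochondrial clock, it should therefore match the modern base at about n(T − t)/T sites. Dividing by n gives the matching fraction f = 1 − t/T, and rearranging gives t = (1 − f) × T.

Quote a range, because the counts and T are uncertain, and check that it fits where the copy branches in the mitochondrial tree.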